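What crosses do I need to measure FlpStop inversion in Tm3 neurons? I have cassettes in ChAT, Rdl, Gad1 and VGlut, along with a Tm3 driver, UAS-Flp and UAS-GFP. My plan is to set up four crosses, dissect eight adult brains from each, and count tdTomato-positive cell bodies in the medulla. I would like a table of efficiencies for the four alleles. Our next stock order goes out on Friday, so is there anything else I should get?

Order nSyb-GAL4, because two of your four crosses will probably give few or no red cells. Tm3 is cholinergic, and reporters inside Gad1 or VGlut can stay dark in a cell that uses neither transmitter, even with GAL4 and Flp present. Silencing of the host locus is the proposed cause, although the evidence comes from just one other cell type.

Write down a prediction for each allele after checking Tm3 transcript data. ChAT should label most cells, roughly 70–95%. Rdl probably will too, since cholinergic neurons can express this GABA receptor.

Alongside your four crosses, put Gad1 and VGlut with nSyb-GAL4 and UAS-Flp. Each should label its own pattern of neurons. ChAT with your Tm3 driver serves as the other positive control.

For each brain, divide double-positive cells by GFP-positive cells, and call this a lower bound on inversion. If both controls work, a zero is a valid labelling result. An allele that is also dark with nSyb-GAL4 points to the stock or cross, while dark ChAT points to the driver, Flp or staining. Orientation-specific PCR on sorted cells can tell you whether dark cells inverted.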